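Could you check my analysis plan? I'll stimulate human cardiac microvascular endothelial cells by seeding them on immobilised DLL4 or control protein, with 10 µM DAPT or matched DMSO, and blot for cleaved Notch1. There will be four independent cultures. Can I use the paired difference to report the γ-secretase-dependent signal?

Subtracting with a single inhibitor misleads when it also weakens another input to the readout. Catalase does this in honey, exaggerating peroxide's antibacterial share by also blunting methylglyoxal. DAPT has such a problem when the stimulus is Yoda1: it cuts the evoked calcium entry by about 30%, so modest downstream losses need calcium measurements and corroboration with the ADAM10 inhibitor GI254023X.

Your stimulus, however, is a ligand that engages Notch directly, and your readout is γ-secretase's own product. There is no Yoda1 response to weaken, and this is the textbook use of DAPT.

Go ahead. Keep each culture's four conditions on one blot, correct for loading, and normalise to the shared DMSO control. Report the mean paired difference on DLL4 with its confidence interval.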